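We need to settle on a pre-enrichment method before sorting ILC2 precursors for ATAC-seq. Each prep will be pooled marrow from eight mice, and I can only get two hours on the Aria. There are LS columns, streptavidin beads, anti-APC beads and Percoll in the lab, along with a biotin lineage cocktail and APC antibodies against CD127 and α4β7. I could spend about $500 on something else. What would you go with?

I'd use CD127-APC with anti-APC beads. Eight mice give roughly 500 to 800 million cells, and selecting the small CD127⁺ fraction should fit your slot using two LS columns. Lineage depletion would need six to eight, since each holds about 100 million labelled cells.

1. Crush and filter the bones in cold PBS with 0.5% BSA and 2 mM EDTA.
2. Block Fc receptors, stain with titrated CD127-APC at 100 million cells/ml for 30 minutes on ice, and wash.
3. Add beads, starting at 20 µl per ten million cells, for 15 minutes at 4°C.
4. Wash, load the columns, rinse each three times with 3 ml and elute.
5. Stain the remaining markers, including lineage and viability. Exclude dead cells and neutrophils carefully, as both worsen ATAC background.
6. Bring at most 25 million cells, about 85 minutes at 5,000 events/second, and tagment immediately after sorting. If you have more, repeat the column step first.

Avoid enriching or gating on α4β7, because it falls as IL17RB appears and you'd lose late ILC2-committed precursors. Sort these as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, collecting their PD-1⁺ counterparts separately for the early committed stage.

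Lineage depletion is better if you need CD127-low early progenitors or must avoid binding the receptor. Percoll enriches too little.

Pilot on one mouse, checking the flow-through for lost precursors, and spend the $500 on more beads and columns.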